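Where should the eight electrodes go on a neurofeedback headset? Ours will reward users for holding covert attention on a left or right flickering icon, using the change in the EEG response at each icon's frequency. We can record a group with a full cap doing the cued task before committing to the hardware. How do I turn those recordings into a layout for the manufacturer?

Best answer: Locate the attention difference first. Building around the strongest responses, even pooled across cues, assumes that attention acts there. With steady lower-field flicker at 10 Hz left and 12 Hz right, scalp current density peaks opposite each stimulus, while attention's gain appears on the same side. Your headset risks a similar mismatch. For each frequency, run a two-tailed, whole-scalp cluster-based permutation test on participants' attended-minus-unattended evoked power and inter-trial coherence maps, using the headset's intended signal and reference. Place your electrodes over the regions where attention changes the response.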